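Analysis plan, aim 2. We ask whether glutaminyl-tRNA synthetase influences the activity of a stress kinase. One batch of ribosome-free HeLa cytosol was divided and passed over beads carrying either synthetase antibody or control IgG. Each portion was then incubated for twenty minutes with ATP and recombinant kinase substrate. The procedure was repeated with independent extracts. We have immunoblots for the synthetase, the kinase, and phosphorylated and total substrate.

The usual analysis compares phosphorylated over total substrate. Its weakness appears when living cells lack a synthetase for days, because protein synthesis can fall severely while phospho-eIF2α and REDD1 look normal. That situation requires metabolic labeling and, if synthesis falls, matched inhibitor controls.

Here the enzyme was removed from an extract without ribosomes, so neither portion was translating. We will therefore use the usual analysis, comparing ratios between depleted and control portions, paired by extract. The remaining blots will confirm depletion and show whether the beads also removed the kinase.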